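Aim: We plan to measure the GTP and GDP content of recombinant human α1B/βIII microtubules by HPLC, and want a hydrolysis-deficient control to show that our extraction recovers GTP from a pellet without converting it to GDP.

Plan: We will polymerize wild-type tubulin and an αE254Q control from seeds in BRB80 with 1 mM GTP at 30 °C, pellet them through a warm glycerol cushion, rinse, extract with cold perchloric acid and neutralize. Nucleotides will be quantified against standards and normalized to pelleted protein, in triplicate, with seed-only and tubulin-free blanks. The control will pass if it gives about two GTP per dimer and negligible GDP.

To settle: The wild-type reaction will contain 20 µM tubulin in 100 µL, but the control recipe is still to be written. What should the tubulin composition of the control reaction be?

Our pass criterion requires essentially every exchangeable site in the control pellet to retain GTP. Each dimer carries one permanent GTP on α-tubulin, while the GTP on β-tubulin is hydrolyzed with help from E254 of the next dimer's α subunit. Any wild-type dimer we add therefore brings a working catalytic residue, whatever its neighbors are. A half-and-half mixture should give about 1.5 GTP and 0.5 GDP per dimer, and even 10% wild type could give 0.1 GDP, which would look just like conversion during extraction.

We see no need to add wild type to help assembly. A lattice that keeps its GTP should be very stable, and we expect 20 µM mutant to be well above the concentration needed to elongate seeds at 30 °C. It may also nucleate spontaneously, but those microtubules serve equally well in a pellet assay.

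We could probably assemble it at a lower concentration, but that would weaken the comparison. At 20 µM in 100 µL we have 2 nmol of dimer, or about 200 µg. If half pellets, we get 2 nmol of GTP, which is ample for HPLC. Just 0.1 µL of carried-over reaction mixture contributes 0.1 nmol, or 5% of that signal, and it would become 50% if we used a tenth of the protein. At full scale, our cushion, rinse and tubulin-free blank should handle it.

The other sources of GDP look small. Even if every mutant dimer arrived with GDP bound, that would be 20 µM competing with 1 mM GTP, so after exchange we would expect no more than about 2% of sites to retain it. Seeds making up a few percent of the protein would shift the ratio only slightly, and the seed-only blank shows their contribution.

We will therefore use 20 µM α1B(E254Q)/βIII in 100 µL as the only soluble tubulin, with no wild type mixed in and the same small seed input as the wild-type reaction. We are confident that this is the right composition, and the rest of the plan can go ahead as written.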